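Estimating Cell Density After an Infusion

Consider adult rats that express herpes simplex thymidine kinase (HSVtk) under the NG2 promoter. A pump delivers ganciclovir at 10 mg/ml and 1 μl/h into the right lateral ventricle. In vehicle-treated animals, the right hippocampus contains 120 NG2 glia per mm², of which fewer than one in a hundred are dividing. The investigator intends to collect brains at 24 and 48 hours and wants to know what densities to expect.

Ganciclovir chiefly kills HSVtk-expressing cells as they divide, so a modest loss might seem likely. However, the death of an NG2 cell prompts its neighbors to divide while the drug is still arriving. This feedback appears fast enough to draw in virtually the whole population within two days. Even a compromise estimate of 70% loss leaves dozens of times too many survivors.

1. Calculate the dose. Micrograms per day equal concentration (mg/ml) × flow (μl/h) × 24, which here gives 240.

2. Multiply control density by the surviving fraction. At this dose, use roughly 0.15 for one day and less than 0.01 for two. Expect about 18 cells per mm² at 24 hours, with wide scatter, and about one or fewer at 48 hours.

3. Match the schedule to the question. Two days at this dose clears the cells before lost oligodendrocyte production matters. Using 0.5 mg/ml reaches a similar endpoint in about a week. Sample within the first day to see the rapid decline, or pilot lower doses with early collection for partial depletion.

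4. Confirm the loss. Count cells bearing both NG2 and Olig2, since debris and pericytes also stain for NG2. Score each hemisphere separately, because the infused side loses more. A rise in Olig2-positive, NG2-negative cells would suggest marker loss.

5. Test mechanism and specificity. Give BrdU during infusion to detect recruitment into division, although labeling cannot prove that every killed cell divided. Include drug-treated wild types, and examine pericyte coverage and blood-brain barrier leakage.

6. Allow for secondary injury. Expect inflammation within a day and the loss of most hippocampal neurons within two. Slower ablation also costs neurons.

These expectations rest on limited evidence from one line, and laboratories report mixed results, so check them in your own animals. They may not apply far from the ventricle, with systemic dosing, after withdrawal, or to cells that stay quiescent.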